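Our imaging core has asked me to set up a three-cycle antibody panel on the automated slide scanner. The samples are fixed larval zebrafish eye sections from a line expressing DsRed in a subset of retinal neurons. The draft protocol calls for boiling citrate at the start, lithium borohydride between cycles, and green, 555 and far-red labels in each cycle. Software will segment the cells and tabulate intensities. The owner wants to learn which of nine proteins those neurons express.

The draft assumes three empty channels, and I may have only two. DsRed can withstand both boiling and borohydride under bright light. The scanner would then credit it to every 555 antibody, and the table would show three proteins in exactly the neurons of interest, even if none were there.

First, I will scan unstained transgenic sections, put them through the full retrieval and bleaching sequence, and rescan at the panel's exposures. Treated non-transgenic siblings will define background. This check is essential because experience elsewhere is mixed, and the supporting observations cover few lines and give no surviving fraction.

Second, unless DsRed drops to background, I will give it the 555 channel throughout and use it to identify the neurons. Nine targets in two channels means five cycles. If it does vanish, three cycles will do.

Third, I will try inactivation on each dye alone, using 1–2 mg/ml lithium borohydride for 30 minutes in white light. CoraLite dyes should clear, whereas Alexa Fluor 488 and 647 may merely fade. Should Alexa Fluor 555 become usable, it resists this treatment and needs citrate at 60°C for 20–30 minutes. Every inactivation gets its own scan to catch leftovers.

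Fourth, I will schedule faint antigens early and stubborn labels at the end. Where primaries share a host, only the opening cycle gets secondaries, and later ones get conjugated primaries. DAPI persists, so the software can register on it.

Finally, a section from the DsRed line will go through every cycle without primaries. A protein is assigned to these neurons only when its signal depends on the primary and is seen in a channel separate from DsRed, or in non-transgenic tissue.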